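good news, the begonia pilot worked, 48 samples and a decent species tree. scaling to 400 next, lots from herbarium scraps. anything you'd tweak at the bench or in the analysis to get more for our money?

Assuming the pilot was target capture, I'd keep the same baits and save money through smaller library reactions and bigger pools. First, downsample the pilot reads to a half and a quarter and reassemble them. If locus recovery holds, you can buy less sequencing for good samples, leaving more for the scraps.

At the bench, I'd make these changes:

- Extract 10 to 20 mg of leaf using CTAB with PVP, adding a sorbitol prewash for gummy samples. Begonia leaves are very acidic, so use plenty of buffer, and favour specimens that weren't collected into alcohol.
- Try half-volume libraries on eight typical scraps before committing. Use unique dual indexes and about 8 to 12 PCR cycles.
- Skip shearing when DNA is already below about 500 bp, and retain short fragments with 1.8x bead cleanups before ligation. Homemade beads save a lot, while single-stranded preps are worth the cost for badly degraded, irreplaceable specimens.
- Pool 16 to 24 good libraries per capture, or 8 to 12 poor ones, matched by fragment size so the best don't take all the reads. Hybridise degraded pools at 60 to 62 °C for about 24 hours.
- Run a shallow sequencing check, then rebalance and top up only the libraries still yielding new unique reads.

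For the analysis, I'd do the following:

- Assemble with HybPiper, adding your best pilot sequences to the target file, and recover flanking introns to help separate close species.
- Check paralog warnings, since Begonia has a history of genome duplication. ASTRAL-Pro lets you use the multicopy loci.
- Drop sequences under about 25% of target length, build IQ-TREE gene trees, and compare weighted ASTRAL with concatenation.
- Recover plastid data from off-target reads for a free check on possible hybridisation.

Put a blank on every plate and handle herbarium material away from fresh tissue and PCR products. I'd also hold back 10 to 15% of the budget for repeats, where a different sheet is often the best bet.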